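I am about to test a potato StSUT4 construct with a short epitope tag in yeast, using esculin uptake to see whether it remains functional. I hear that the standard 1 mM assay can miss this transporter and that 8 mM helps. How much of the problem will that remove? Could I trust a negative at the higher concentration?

For StSUT4, the change can turn a background reading into a clearly positive one. It does not guarantee detection, however. Results differ from lab to lab, and 8 mM is a best starting bet that has not been established as either a minimum or an optimum.

Dissolve the esculin completely in 25 mM citrate or phosphate buffer at pH 5, avoiding high calcium. On one plate, run your construct, empty vector and SUT1 at 1 and 8 mM, each alone, with 20 mM sucrose and with 20 mM sorbitol. After an hour of shaking at 30 °C and two washes, compare fluorescence per OD600 at matching concentrations. Real uptake should lose about half its signal to sucrose and only about a tenth to sorbitol. Continue with the lowest concentration that gives this pattern above background.

A plate on which SUT1 also fails calls for troubleshooting. A negative confined to your construct is still inconclusive, so confirm that the protein reaches the plasma membrane and try radiolabelled sucrose before you declare it inactive.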